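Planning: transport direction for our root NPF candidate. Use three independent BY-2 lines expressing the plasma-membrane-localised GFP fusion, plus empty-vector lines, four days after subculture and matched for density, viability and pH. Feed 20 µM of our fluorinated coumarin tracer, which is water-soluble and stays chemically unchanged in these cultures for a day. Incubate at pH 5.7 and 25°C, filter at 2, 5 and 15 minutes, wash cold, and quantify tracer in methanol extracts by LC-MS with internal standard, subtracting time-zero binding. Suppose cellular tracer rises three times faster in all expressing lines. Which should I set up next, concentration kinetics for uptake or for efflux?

What I measure is tracer that remains with the cells after filtering, so I need to be clear about where it sits. Some could cling to the walls or the filter, but the cold wash and time-zero subtraction deal with rapid binding, and slower adsorption should be shared by empty-vector cells at the same density. Binding to the fusion protein itself would fill quickly and hold very little. It would hardly sustain a threefold steeper rise over fifteen minutes.

Could the cells be trapping it more effectively instead? Tobacco cells readily glucosylate many coumarins, which would alter both the gradient and the parent signal in LC-MS, but this tracer stays unchanged for a day. If it ionises, its neutral form could diffuse in at pH 5.7 and be retained as an anion in the cytosol. With external pH and viability matched, however, that mostly supplies a common background. Tripling it would call for a substantial internal pH shift in three independent lines, and I have nothing suggesting one.

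The vacuole is the one destination that could really confuse direction, because a methanol extract pools all compartments. A tonoplast protein exporting tracer from the cytosol would raise total cellular content and look like an importer. My fusion is at the plasma membrane, though, and the difference appears within the first minutes. An exporter in that position would return tracer to the medium and lower accumulation. Export during washing would likewise leave the expressing cells with less, which is the opposite of the supposed result.

A carrier might also run backwards under a different gradient, so this assay cannot exclude efflux in every setting. Still, an acidic exterior and a near-neutral cytosol resemble what it would meet in a root, and favour the proton-coupled entry common among NPFs. I am confident that faster accumulation here means import of the tracer, and I will set up concentration kinetics for uptake.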